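**Check for δ cells in CD49a-enriched β cells**

When stem-cell-derived islets are magnetically depleted of CD26+ cells and then enriched for CD49a+ cells, somatostatin-producing δ cells can follow the β cells instead of staying in the flow-through. They can make up roughly a sixth of the "β" fraction. These are separate, insulin-negative cells, rather than β cells making two hormones. Staining for insulin with glucagon or the enterochromaffin marker SLC18A1 leaves them unidentified, so their RNA and protein can be credited to β cells in bulk assays.

If you have room for two antibodies, pair insulin with somatostatin. This pairing reveals the carryover, although the recommendation does not rest on a direct comparison with other panels.

Results differ between labs, so check your own preparation before bulk assays. Stain CD49a+ and unsorted cells for both hormones and nuclei, including a control without primary antibodies. By microscopy, count somatostatin-only cells among several hundred nuclei. Inspect clumps, because a δ–β pair can resemble one double-positive cell. If δ cells are common enough to affect your assay, report their share and call the sample β-enriched. If somatostatin-positive cells are evident before sorting but rare afterwards, keep your usual panel. If neither sample shows them, verify the stain.

Where carryover matters, co-stain any key protein with insulin and with somatostatin before assigning it to β cells. Clear signal in β cells with negligible signal in δ cells argues against δ cells as its source.

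One untested explanation for the carryover is that δ cells carry CD49a and bind the beads directly. They may instead stay attached to β cells after incomplete dissociation. The hormone stain does not distinguish these causes or remove the cells, but it is useful in either case.

The effect is established for one human embryonic stem cell line and differentiation protocol with this two-step magnetic sort. Do not assume that other lines, other sorting schemes or primary islets are free of it, and recheck whenever your line or protocol changes.

An insulin count is enough if you only want to enrich insulin-producing cells for islet-like clusters, where δ cells are normal components. Imaging that scores only clearly resolved insulin-positive cells needs no δ correction, and insulin with SLC18A1 remains the right pair for measuring enterochromaffin carryover. But before attributing a bulk measurement to β cells, stain for insulin and somatostatin.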